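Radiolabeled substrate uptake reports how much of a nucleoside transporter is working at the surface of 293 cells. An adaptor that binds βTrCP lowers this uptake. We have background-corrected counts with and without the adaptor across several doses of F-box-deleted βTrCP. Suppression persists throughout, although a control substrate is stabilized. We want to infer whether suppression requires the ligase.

Let baseline uptake be B and the fraction surviving the adaptor be f. Uptake without adaptor divided by uptake with it is R = B/(Bf) = 1/f. Rescue requires f to rise, but stabilizing another substrate does not establish that any dose blocks βTrCP's action on this transporter. High R is therefore inconclusive. Knock out both paralogs instead, so that complete dependence predicts R = 1. Restore each separately, since their contributions may differ. Wild-type and ligase-binding-mutant adaptors should converge in the knockout and diverge upon restoration, provided the mutation spares other partners.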